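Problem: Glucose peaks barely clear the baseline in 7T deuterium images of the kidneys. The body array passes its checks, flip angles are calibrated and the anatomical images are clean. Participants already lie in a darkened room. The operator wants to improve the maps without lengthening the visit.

The usual room check is to flick the lights on and off, but this misses noise from lighting electronics that remain powered either way. Use the lighting circuit breaker for your reference instead. Have facilities find it (try the technical room), authorise switching and verify that safety services stay available. Alternate phantom noise scans across on, switched off and isolated, changing nothing else. Where isolation is reproducibly quieter, keep the breaker off during acquisition, monitor the participant and restore power before unloading. Support comes from one installation, so improvement is not guaranteed.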